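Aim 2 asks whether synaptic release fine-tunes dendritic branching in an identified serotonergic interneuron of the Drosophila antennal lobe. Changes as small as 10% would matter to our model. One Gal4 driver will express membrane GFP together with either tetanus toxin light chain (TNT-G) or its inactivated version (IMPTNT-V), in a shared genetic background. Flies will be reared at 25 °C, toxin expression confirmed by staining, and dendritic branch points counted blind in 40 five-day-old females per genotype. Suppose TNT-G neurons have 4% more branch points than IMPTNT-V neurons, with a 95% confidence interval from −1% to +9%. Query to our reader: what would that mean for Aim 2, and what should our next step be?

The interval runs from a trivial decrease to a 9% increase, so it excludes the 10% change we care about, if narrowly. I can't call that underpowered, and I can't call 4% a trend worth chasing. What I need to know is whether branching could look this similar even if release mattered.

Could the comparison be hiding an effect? When Gal4 switches on in a control fly, the neuron starts making a mutated protease in the same cytoplasm as its release machinery. Do I know that this leaves the arbor normal? If the protein still cleaved or bound a little synaptobrevin, both groups could shift the same way, and I would see only the gap between them. Suppose the control had 7% more branches than an untouched neuron. Another 4% would place TNT-G about 11% above normal, past our threshold, with exactly these data.

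That shows masking is possible, but I couldn't predict from the mutation whether it happens. It is only through experiment that IMPTNT-V has been found sometimes to alter branching slightly. The evidence is sparse, the cause unsettled, and there is no correction factor to apply. Staining and blind counting can't expose such a shift, whereas neurons without either protein would.

I would conclude only that the two lines differ by less than 10%, with a real risk that this understates the effect of blocking release. Our next step is to count matched driver-plus-GFP flies alongside both toxin lines, and judge each against that baseline.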